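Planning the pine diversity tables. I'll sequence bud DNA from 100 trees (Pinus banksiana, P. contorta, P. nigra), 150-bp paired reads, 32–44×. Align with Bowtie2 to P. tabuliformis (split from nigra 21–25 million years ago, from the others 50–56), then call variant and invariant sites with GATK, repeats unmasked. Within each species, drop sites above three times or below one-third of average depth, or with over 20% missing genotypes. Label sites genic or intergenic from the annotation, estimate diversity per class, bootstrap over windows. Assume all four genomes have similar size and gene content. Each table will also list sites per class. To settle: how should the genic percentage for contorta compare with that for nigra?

With similar genomes I might expect similar genic percentages, but these tables count only sites that survive alignment and filtering. Bowtie2 was developed around reads nearly identical to their reference, as in human resequencing. It relies on short exact seeds and limited mismatches. Do my pines offer that?

At roughly one substitution per billion sites per year along each lineage, I estimate neutral divergence of 4–5% for nigra and around 10% for contorta. The latter is about fifteen mismatches per read, near the default end-to-end limit, before counting indels. Pine intergenic DNA is also mostly retrotransposon sequence, which accumulates insertions, deletions and methylation-driven mutations. Constrained exons will keep mapping, although long, repetitive introns will soften the contrast.

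Could depth or unmasked repeats rescue this? I doubt it, because unalignable sequence fails at any depth, and my depth and missingness filters then remove it. For the percentages to match, both classes would need to lose sites proportionally, which is implausible across this divergence gap.

So I expect contorta to show a clearly higher genic percentage than nigra, with fewer retained sites overall, and banksiana to resemble contorta. I'll label that figure as the genic share of callable sites, and compare diversity at sites callable in all three species, remembering that these are a conserved subset.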